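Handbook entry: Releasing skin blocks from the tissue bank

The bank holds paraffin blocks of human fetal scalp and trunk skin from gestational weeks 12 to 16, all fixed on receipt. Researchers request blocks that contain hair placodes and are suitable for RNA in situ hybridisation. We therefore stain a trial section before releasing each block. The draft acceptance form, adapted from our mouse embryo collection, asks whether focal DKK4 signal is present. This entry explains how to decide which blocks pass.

These specimens are human and were never cultured, so good blocks would fail the draft test. DKK4 stains mouse placodes strongly, but remains at background in native human fetal placodes despite their expression of other WNT targets. Use this procedure instead.

1. Check the site and age. Placodes emerge at around week 12 on the scalp and weeks 13 to 14 on the trunk, so younger skin may have none.
2. Base acceptance on EDAR, FGF20 or SHH. Focal signal demonstrates both a placode and usable RNA. Never reject a block for lacking DKK4.
3. Screen any further marker against human expression data, including raw counts, because mouse patterns do not always transfer. Calculate average log2 fold change × (fraction positive in placode / fraction positive in interfollicular epidermis). A score above 1.5 justifies a trial stain.
4. Do not use an endpoint RT-PCR band to promise DKK4 staining. PCR detects amounts too small to localise.
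5. Prepare control blocks for anyone studying DKK4. Incubate fresh fetal skin on filters in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2 at 37°C for about 20 hours, then fix it. This induces the target and tests the human probe, which a mouse slide cannot do.
6. Prepare vehicle explants in parallel and label them as cultured. Culture alone produces some DKK4, so they cannot represent native skin.
7. Stain the set together with species-matched probes. Expect strong signal in embryonic mouse skin, none above background in banked skin, weak signal with vehicle and a clear rise with stimulation.
8. Enter "DKK4 below detection" when stimulated skin stains and EDAR-positive banked placodes do not. If stimulated skin is blank, investigate the probe and treatment, because the run is uninterpretable.

These expectations rest on limited first- and second-trimester evidence, so retain the controls. They do not cover adult skin or organoids.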